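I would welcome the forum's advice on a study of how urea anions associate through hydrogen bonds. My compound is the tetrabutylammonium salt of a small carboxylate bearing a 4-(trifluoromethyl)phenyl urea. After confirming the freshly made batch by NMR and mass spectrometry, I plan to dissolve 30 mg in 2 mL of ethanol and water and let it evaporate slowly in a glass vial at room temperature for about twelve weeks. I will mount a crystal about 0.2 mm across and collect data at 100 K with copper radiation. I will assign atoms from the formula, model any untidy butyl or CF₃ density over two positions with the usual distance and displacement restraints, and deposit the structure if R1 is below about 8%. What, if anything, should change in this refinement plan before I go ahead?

Disordered butyl chains and rotating CF₃ groups are common, and two-position models usually suit them. Copper radiation is appropriate for a light-atom crystal of this size, with routine absorption correction, and damage at 100 K is unlikely. The weaker assumption is that the formula still applies, because the spectra describe fresh material and the crystal will have spent up to twelve weeks in wet solvent.

Ethanol and water could enter the lattice and compete for hydrogen bonds, but should show up in difference maps. Tetrabutylammonium should survive these mild conditions. Urea cleavage or cyclization would change the skeleton conspicuously, and sodium leached from the glass would reveal itself through its coordination.

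A change at CF₃ would be easier to miss. The group is normally robust, but here it lies para to a urea nitrogen, in a salt whose carboxylate becomes more basic as solvation is lost. Deprotonation at that nitrogen can promote fluoride loss, after which water could convert the group to a carboxylic acid or carboxylate, with the glass taking up fluoride. This should be slow at room temperature, and it is only an inferred risk, but nothing stated excludes it over twelve weeks. Even a minor product could crystallize preferentially.

The proposed refinement could conceal that outcome. Oxygen has eight electrons and fluorine nine, so split, restrained fluorines could absorb carboxyl density and still give R1 below 8%. A strong hydrogen-bonding group would then be misreported in a study of hydrogen bonding.

The plan should therefore change so that atoms are assigned from the density, with two checks before deposition. First, inspect the para substituent in an omit map and refine it without restraints before splitting it. Three tetrahedrally arranged sites near 1.33 Å support CF₃, whereas two sites around a planar carbon, averaging about 1.26 Å and making short hydrogen bonds, indicate a carboxyl group. Second, repeat fluorine NMR and mass spectrometry on crystals from the same vial.

Intact CF₃ with ordinary disorder remains the more likely result, with moderate confidence, and the two-position model is justified once both checks support it.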